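In short respiration assays on washed cells of the ammonia-oxidizing bacteria Nitrosomonas europaea and Nitrosospira multiformis, 0.1% (v/v) dimethyl sulfoxide (DMSO) lowers both apparent Km and Vmax by about a third. Taking the solvent control from an inhibitor screen as the cells' uninhibited kinetics therefore underestimates both. Results differ between labs, so check the effect in your own system instead of applying a fixed correction.

The bias is easy to miss. Curves measured in DMSO still fit the Michaelis–Menten equation well. Because both parameters fall together, Vmax/Km and rates at low substrate change little, while the plateau drops. The same dose is also reported to leave growth of these species unaffected. Neither a clean fit, a steady ratio nor normal growth shows that the solvent is harmless to your measurement. How DMSO causes the shift is unknown.

Measure the cells' own kinetics without solvent, which removes this bias. If you have only DMSO curves, label the values as measured in DMSO, and repeat them without it before quoting them as uninhibited.

Before reusing a solvent control, run full ammonium curves to saturation with and without your working DMSO dose. Split independent cultures between the two conditions, and hold pH and temperature constant. Oxygen microrespirometry at pH 7.5 and 28 °C works. To examine dose dependence, 0.05%, 0.1% and 0.2% make a workable series, though none is an established safe level.

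Fit each curve and compare Km and Vmax separately. Decide how much bias you can tolerate, and see whether the confidence interval for each parameter's change lies within that range. A nonsignificant difference is not enough, so add replicates if the intervals are too wide to tell.

For studies of inhibition mechanism, dissolving compounds directly in medium is a workable way to avoid DMSO, but it narrows the dose range for poorly soluble ones. If solvent is unavoidable, keep it minimal and equal across doses, and include both solvent-only and solvent-free controls. Judge the compound against the solvent-only control. Otherwise, DMSO's lowering of both parameters is credited to the compound and looks like uncompetitive inhibition.

It isn't established whether the effect extends to other ammonia oxidizers such as archaea, to other solvents, or to an inhibitor's measured potency. Run the comparison whichever organism or solvent you use.

Quote solvent controls as the cells' uninhibited kinetics only if both parameters stay within your tolerance under your conditions. Otherwise, take those values from solvent-free curves.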